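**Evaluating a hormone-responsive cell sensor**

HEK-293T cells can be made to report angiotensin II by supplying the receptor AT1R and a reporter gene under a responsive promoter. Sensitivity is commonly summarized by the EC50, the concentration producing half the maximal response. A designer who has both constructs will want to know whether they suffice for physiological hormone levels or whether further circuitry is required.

The answer depends heavily on receptor delivery. Transient co-transfection gives this sensor an EC50 over a hundred times higher than that of a selected pool with integrated AT1R. The pool reaches subnanomolar concentrations even with a transient reporter, and plasmid titration should not be relied on to match it.

A transient curve is the right measure when the final application is also transient. Otherwise, integrate the receptor, for instance by Sleeping Beauty transposition and about ten days of selection. Supply the reporter and measure the pool's full dose-response curve before amplifying or discarding the design.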